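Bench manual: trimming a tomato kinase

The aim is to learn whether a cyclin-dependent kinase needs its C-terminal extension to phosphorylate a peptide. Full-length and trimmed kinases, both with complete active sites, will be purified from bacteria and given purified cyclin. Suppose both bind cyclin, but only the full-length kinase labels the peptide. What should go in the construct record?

Most people would write "extension essential". However, tailless ExoS catalytic domain binds 14-3-3β and is inactive after mixing, yet active after co-expression in E. coli, although mixing suffices with the tail present. Whether this kinase behaves similarly needs testing.

1. Co-express and co-purify trimmed kinase and cyclin, because binding doesn't prove working order.
2. Assay beside the mixed pair, with equal strain, induction, kinase concentration and cyclin excess for fairness.
3. Include co-expressed kinase-dead protein to expose contaminating activity.
4. If only the co-expressed trimmed kinase works, enter "dispensable in vitro".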